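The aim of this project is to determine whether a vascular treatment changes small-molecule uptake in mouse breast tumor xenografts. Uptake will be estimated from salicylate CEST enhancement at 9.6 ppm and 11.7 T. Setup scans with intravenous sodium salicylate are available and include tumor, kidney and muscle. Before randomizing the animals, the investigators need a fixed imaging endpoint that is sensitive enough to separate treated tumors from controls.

Agent selection will precede randomization, because weak enhancement could conceal a treatment effect. Direct injection of salicylate need not maximize its signal. Aspirin becomes detectable through hydrolysis within minutes and can roughly triple kidney contrast, apparently through improved delivery. That estimate is tentative and may not extend to tumors.

A pilot will therefore compare fresh aspirin DL-lysine with sodium salicylate, each given intravenously as 100 µL at 300 mM, subject to confirmed tolerability. Dilution is costly, since halving the aspirin concentration can remove about three quarters of the tumor contrast.

Following B0 mapping, reference images and baselines, acquisition will alternate between ±9.6 ppm for 70 minutes (6 µT, 3-second saturation, 10-second repetition time). Enhancement is defined as 1 − Mz(+9.6 ppm)/M0 minus its preinjection mean, with Mz saturated and M0 unsaturated. Pilot curves will fix the moving-average window, starting from 20 images.

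The agent with better tumor contrast relative to noise will be adopted, and treatment groups will be compared at 60 minutes. Differences will not be attributed to tumor cyclooxygenase activity, as most conversion probably happens elsewhere.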